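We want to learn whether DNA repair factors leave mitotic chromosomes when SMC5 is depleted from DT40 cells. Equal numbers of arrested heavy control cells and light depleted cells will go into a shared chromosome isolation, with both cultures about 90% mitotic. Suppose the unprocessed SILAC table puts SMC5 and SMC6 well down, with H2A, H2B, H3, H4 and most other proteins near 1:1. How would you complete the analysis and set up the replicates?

I would keep the shared isolation and analyze the table in the ordinary way.

Combining cells before purification causes trouble when the core histones shift together in the unnormalized data. That happens after SMC2 depletion in DT40, where chromosomes appear to lose close to half their histones and H4 normalization alone gives no interpretable answer. Such a result calls for separate isolations mixed by equal DNA. In the table you describe, however, all four histones are already near 1:1, so there is no general deficit to correct. This fits SMC5 depletion in these cells, which gives no overall fall in chromosomal proteins after early mixing.

Proceed as follows:

1. Save the unnormalized histone ratios and report them, since they are the justification for your design.
2. Grow independent cultures for the replicates, keeping the depletion and arrest the same. Check the mitotic index each time. Your 90% is high enough to limit contamination by nuclei.
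3. Combine equal cell numbers and isolate the chromosomes together. Both labels then go through the same lysis, purification and digestion.
4. Look at the core histones in each new sample before normalizing, to confirm that they still balance.
5. Express every protein as depleted/control, which is light/heavy here, and normalize as usual. If you use H4, divide each ratio by the H4 ratio. The values will barely move, because that divisor is close to one.
6. Use the fall in SMC5 to confirm depletion on the chromosomes, and then identify repair factors that change consistently across replicates.

Purifying the two cultures apart would add work and introduce handling errors that the labels do not share, making small changes in repair factors harder to trust. With balanced raw histones you have no reason to pay that price. Go ahead with mixing by cell count.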